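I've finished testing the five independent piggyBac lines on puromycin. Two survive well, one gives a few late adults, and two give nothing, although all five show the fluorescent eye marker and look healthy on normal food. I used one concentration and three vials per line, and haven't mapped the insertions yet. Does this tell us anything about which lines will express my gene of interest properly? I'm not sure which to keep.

It tells you a little, but not enough to choose on. I'd keep all five for now and test your gene directly, starting with the two good survivors.

The likeliest explanation is position effect, with each insertion site giving a different level of resistance. A site that suppresses the marker may suppress your gene too, but different promoters can respond differently, and strong resistance says nothing about correct tissue or timing. The eye marker only shows that part of the construct is present and active in the eye. With one concentration, modest differences in expression can also look like all or nothing.

Copy number is the next possibility, since the survivors could be homozygous or carry several insertions. A damaged resistance cassette is less likely, and worth checking by PCR only if you want to use one of the failing lines.

I'd outcross each line to your marker-free background and score the fluorescent progeny. A heterozygous parent with one insertion should give about half, while clearly more suggests multiple insertions. Then compare expression in heterozygotes from all five, using RT-qPCR on the relevant tissue for level, and staining or a functional test for pattern. Include the parental strain, and the driver if your construct needs one. Map the best lines by inverse PCR or splinkerette PCR, and keep two or three with single insertions, suitable expression and no obvious gene disruption. Agreement between independent lines is your best protection against an insertion artefact.

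If you need puromycin selection later, retest heterozygotes at a quarter, half and the full dose alongside non-transgenic controls, as the weaker lines may have a usable window lower down. If Hsp70 drives the resistance gene, run that test with and without heat shock (37°C for 30 minutes on days 1, 3, 5 and 7 after setup). Uninduced expression can be enough for puromycin, but a weakly expressing site may need the boost. Otherwise, a line that expresses your gene well but fails on puromycin is perfectly usable, because you can follow it by its eyes.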